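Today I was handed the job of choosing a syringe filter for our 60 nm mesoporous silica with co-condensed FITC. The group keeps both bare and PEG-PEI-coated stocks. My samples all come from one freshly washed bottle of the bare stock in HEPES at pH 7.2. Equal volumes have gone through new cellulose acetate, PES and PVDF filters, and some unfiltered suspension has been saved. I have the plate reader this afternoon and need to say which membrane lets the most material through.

My instinct is to compare fluorescence before and after filtration. That requires a given amount of silica to be equally bright in every well, so is there any reason it would not be?

There would be if I were comparing our two stocks. Adsorbed PEG-PEI can leave these particles roughly 5 to 20 times dimmer in neutral buffer, despite their positive charge. That range rests on little evidence, so I would measure the difference and quantify after alkaline dissolution, with standards for each stock. But all my samples came from the bare bottle. None contains PEI, and the buffer is the same throughout. I can read them directly against one curve.

1. I will mix the saved suspension well and dilute it in the same HEPES to make standards, with buffer alone as the blank.
2. I will pass buffer through a fresh filter of each type, so that anything fluorescent shed by a membrane is included in its own blank.
3. I will load equal volumes into a black plate and read at about 490 nm excitation and 520 nm emission. One gain must keep all wells on scale, and I will dilute any sample outside the linear range.
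4. I will calculate concentration as (signal − blank)/slope, allowing for any dilution.
5. I will multiply each concentration by the volume collected and divide by the amount loaded. That gives a recovery which includes the loss of liquid held in the housing.
6. I will repeat with additional filters of each type to see whether the differences exceed the scatter.

A weaker filtrate here means that fewer particles came through. I can recommend the membrane with the highest consistent recovery today, with no need for an overnight digestion.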